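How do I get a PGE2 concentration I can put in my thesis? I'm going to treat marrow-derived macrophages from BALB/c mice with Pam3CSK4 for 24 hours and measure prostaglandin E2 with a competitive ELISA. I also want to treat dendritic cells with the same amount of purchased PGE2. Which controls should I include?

Most people would add indomethacin, watch the signal vanish, and trust the number. But that drug lowers PGE2 and its relatives together, so it can't show specificity. In cultures like yours, an ELISA can read notably higher than LC-MS/MS, possibly because it detects those relatives or is calibrated differently. Some labs see this and others don't, so check before choosing a dose.

Snap-freeze three or four stimulated supernatants straight away, split for both methods. Do likewise with stimulated, indomethacin-treated supernatant, both plain and spiked with verified PGE2 at roughly your sample level. You need that spike because LC-MS/MS has yet to be shown more accurate here.

Tell the mass spec operator to put in 2.1–2.9 ng of PGE2-d4 per mL before extracting, verify separation from the same-mass PGD2, and read PGE2/PGE2-d4 off a curve from the same run.

If either assay gets the spike wrong, recalibrate it with verified PGE2 in your medium and try again. With both getting it right, stay with the kit if the samples match. If the kit keeps reading higher, use LC-MS/MS for your thesis figure and your dose.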